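The medium poured off macrophages after their first day contains a burst of inflammatory cytokines that they barely secrete again. People discard it to remove the agents used to induce different subtypes. Medium collected afterwards then makes those subtypes look alike in their effects on collagen compaction by fibroblasts.

My other reading was on paired Arabidopsis buds. One can dominate, stall for reasons unknown, and be matched by its suppressed neighbour, so that final lengths suggest they hardly competed. Whether the leader fades or the follower gains, waiting wipes out a real contrast.

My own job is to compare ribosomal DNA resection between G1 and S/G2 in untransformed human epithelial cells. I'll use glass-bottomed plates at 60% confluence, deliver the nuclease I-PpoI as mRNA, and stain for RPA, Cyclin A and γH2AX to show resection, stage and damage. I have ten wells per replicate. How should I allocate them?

I too have two groups responding to one trigger, with time to converge. The buds are the closer match: S/G2 leads, holding nearly all the nucleolar RPA for 2 hours, and G1 follows from about 4, perhaps because repaired sites keep being cut. A 6-hour plate would be my second-day medium, inviting a false verdict of no difference. Unlike the macrophage workers, I have nothing to wash out first, so I can simply use the early sample.

The dependence has to be tested at 1 to 2 hours. I'll fix pairs of wells at 0, 1, 2, 4 and 6 hours, one with active nuclease and one with inactive nuclease to set the threshold. After checking that both stages are comparably damaged, I'll count foci inside nucleoli as well as at their edges, and write up late G1 resection as its own finding.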